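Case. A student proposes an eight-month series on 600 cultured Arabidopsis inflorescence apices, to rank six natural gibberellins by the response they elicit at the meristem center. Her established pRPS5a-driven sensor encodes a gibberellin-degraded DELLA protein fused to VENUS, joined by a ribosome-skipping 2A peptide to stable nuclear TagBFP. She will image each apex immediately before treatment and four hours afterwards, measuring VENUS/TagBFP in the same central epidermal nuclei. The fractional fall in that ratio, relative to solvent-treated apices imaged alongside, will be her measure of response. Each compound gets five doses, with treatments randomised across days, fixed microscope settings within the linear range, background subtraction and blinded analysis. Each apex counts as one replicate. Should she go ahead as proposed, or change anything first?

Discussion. Let's see what could move that ratio apart from the response she wants. Each transcript yields both the DELLA-VENUS fusion and TagBFP, so differences in promoter activity between cells largely cancel. Gibberellin then sends the fusion for destruction, while the separate TagBFP survives. If skipping sometimes fails, the joined product could be degraded with both colours attached, compressing the signal. But this is an established sensor, and that compression would be shared by all six compounds, so it should not reorder them.

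What about feedback? Gibberellin alters transcription of some native DELLA genes, but her fusion is driven by RPS5a. A shift in overall synthesis could still affect the short-lived fusion sooner than the stable reference, though over four hours I would expect induced degradation to dominate. Bleaching from the first image, recovery from dissection and drift in culture all occur in the solvent apices too. Following the same epidermal nuclei also keeps optical depth and starting level well matched.

Now take the compound itself. It has to enter the tissue and reach the centre, and on the way it may be activated or inactivated by the plant's enzymes. I know that some natural gibberellins are precursors and that they differ in susceptibility to inactivation, so a weak receptor ligand could outperform a strong one. That would undermine a ranking of receptor affinities. She is asking what response each applied compound elicits at the centre, though, and delivery and metabolism are properly part of that answer.

Could everything hit the floor by four hours and look identical? With a single high dose I would worry, but five doses give her a curve on which to separate the compounds. Six hundred apices allow somewhat under twenty per condition after solvent controls, which is reasonable. Randomising across days handles eight months of drift, and counting apices avoids treating neighbouring nuclei as independent.

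None of these objections holds up against her actual question, so I am fairly confident in the design. She should go ahead as proposed.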